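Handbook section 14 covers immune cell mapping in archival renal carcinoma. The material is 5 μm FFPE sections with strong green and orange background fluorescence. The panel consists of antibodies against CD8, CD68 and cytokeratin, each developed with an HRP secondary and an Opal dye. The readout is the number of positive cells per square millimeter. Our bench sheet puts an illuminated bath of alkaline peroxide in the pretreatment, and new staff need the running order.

Keep the bleach in pretreatment, as the bench sheet says. Early bleaching is a problem when RNAscope probes have yet to bind, probably because alkali degrades their target RNA. Those assays bleach between AMP3 and HRP. This panel detects only proteins, so RNA damage cannot affect its counts.

1. Bleach during pretreatment, while there are no dyes to damage.
2. Rinse thoroughly, because residual peroxide could impair HRP.
3. Run the antibody and Opal cycles with the usual control tissue, which confirms that each epitope stains.
4. Counterstain so that cells can be counted, then mount.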